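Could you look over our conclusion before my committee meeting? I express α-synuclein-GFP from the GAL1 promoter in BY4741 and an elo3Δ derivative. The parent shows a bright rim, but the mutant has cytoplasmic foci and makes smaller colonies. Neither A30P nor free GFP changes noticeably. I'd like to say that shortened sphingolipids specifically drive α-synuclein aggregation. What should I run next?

Run GFP fused at its C terminus to the final nine residues of Ras2. Losing ELO3 sends even this innocuous plasma membrane protein into foci and can make it slightly toxic. Free GFP and A30P miss that effect because they put little demand on membrane trafficking.

Use your GAL1 vector, check for comparable protein levels, and confirm a rim and healthy growth in the parent. Compare foci, then each construct's mutant-to-parent growth ratio. Shared foci cannot support specific aggregation. Only a growth loss beyond anchored GFP's is a candidate for α-synuclein-specific toxicity.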